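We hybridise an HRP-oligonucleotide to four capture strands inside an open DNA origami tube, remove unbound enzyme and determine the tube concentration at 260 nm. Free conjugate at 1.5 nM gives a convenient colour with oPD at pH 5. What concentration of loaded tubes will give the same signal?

DNA absorbance counts tubes, whereas colour comes only from working enzyme. Free conjugate at concentration E gives a rate kE. Tubes at concentration C, carrying on average n enzymes of relative activity f, give nfkC. Dividing gives

r = nf = (tube rate/C)/(free rate/E).

Equal rates therefore require C = E/r, with occupancy already included. Simply using 1.5 nM assumes that r is 1.

Yet at pH 5, even four-strand tubes can have r near 0.2 with oPD, and lower with TMB, with n unknown. That would mean 7.5 nM here. Conversely, well-loaded closed cages can reach roughly tenfold the free turnover with ABTS at pH 7.5. The evidence is mixed and the difference unexplained, so measure r yourself.

Assay tubes at 0.1 to 40 times E in your own buffer and substrate, beside free conjugate mixed with empty origami that cannot capture it. Use blank-corrected initial slopes from independent loadings. Leftover free enzyme would inflate r, so also load, purify and assay tubes lacking capture strands.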